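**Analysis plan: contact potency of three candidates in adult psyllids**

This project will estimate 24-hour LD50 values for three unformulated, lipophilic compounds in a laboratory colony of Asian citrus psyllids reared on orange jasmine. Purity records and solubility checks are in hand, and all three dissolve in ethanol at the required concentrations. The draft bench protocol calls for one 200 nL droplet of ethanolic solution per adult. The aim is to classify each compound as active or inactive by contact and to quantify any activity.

**Rationale.** Contact mortality depends on how much compound enters the insect, which solubility alone cannot establish. Without surfactant, an active lipophilic compound may give a flat response or an LD50 inflated upwards of tenfold. Curve fitting cannot repair that loss. The draft is therefore amended so that all doses and controls in the primary analysis contain 0.01% (v/v) Tween-80.

**Preparation.** We will make 100 µL of Tween-80 up to 10 mL in absolute ethanol, then dilute it 1:100 in ethanol. This vehicle will serve for dissolving and serially diluting each compound. Concentration in mg/mL equals ng per insect divided by nL applied, so a 360 ng top dose requires 1.8 mg/mL.

**Data collection.** Pilot doses will be 360, 120, 40, 13 and 4.4 ng, recentered as needed. Three cohorts will each supply about ten adults per dose, chilled and treated on the abdomen. A secondary arm will receive identical doses without surfactant. Each arm will have its own vehicle control and be scored at 24 hours.

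**Estimation.** Runs with control mortality of 10% or more will be repeated. Corrected mortality will be (T − C)/(1 − C), with T the proportion dead after treatment and C that in the corresponding control. We will fit a probit curve against log dose and report each LD50 with its 95% confidence interval and vehicle. Where mortality stays below half, the LD50 will be reported as exceeding the highest dose.

**Decisions.** A response unique to the surfactant arm will be classified as activity limited by formulation. Only failure in both arms will prompt alternative solvents or adjuvants, larger doses, synergists or injection. No compound will be labeled inactive from ethanol alone.

**Uncertainty.** The expected gain rests mainly on one compound in this species, and the surfactant level is not a proven optimum. The secondary arm will establish the benefit for each candidate, although it will not identify the mechanism.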